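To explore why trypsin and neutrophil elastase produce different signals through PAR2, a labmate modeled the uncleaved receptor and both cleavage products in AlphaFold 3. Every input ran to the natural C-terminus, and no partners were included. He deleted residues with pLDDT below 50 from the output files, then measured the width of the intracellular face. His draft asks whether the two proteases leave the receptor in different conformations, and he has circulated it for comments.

These widths should not be interpreted until the receptor has been predicted again without its C-terminal tail. AlphaFold 3 can lodge the tail where G protein or arrestin would bind, giving the receptor a substitute partner that is expected to favor opening. The helices were built around whatever sat there, so deleting uncertain residues afterward removes the evidence and keeps the bias. Its frequency and size have not been quantified, and he should assess both as follows.

1. Reopen the unedited files. Count models with tail residues in the cavity and compare their widths with the rest.

2. End the input just beyond helix 8, using PAR2 structures and the pLDDT drop to place the boundary. Confirm that the helix folds and that moving the cut slightly changes little.

3. Prepare the uncleaved form without its signal peptide and each cleavage product as a separate input, all with that same ending.

4. Run 20 seeds of five models for each form. Record whether the N-terminus enters the ligand pocket, since even the uncleaved one may partly dock.

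5. Measure Cα distances from 3.50 to 6.36 and from 5.58 to 8.47, plus two across the ligand pocket. Plot each pair as a two-dimensional histogram with experimental active and inactive structures marked.

6. Compare each shortened ensemble with its original. Lost opening points to the tail. Remaining opening may come from N-terminal docking or training bias, so closure is not guaranteed.

7. Compare the three shortened forms with one another to address the protease question.

The revised draft can offer any differences as hypotheses for G protein and arrestin recruitment assays. It should not present the fraction of open models as the fraction of open receptors in a cell.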